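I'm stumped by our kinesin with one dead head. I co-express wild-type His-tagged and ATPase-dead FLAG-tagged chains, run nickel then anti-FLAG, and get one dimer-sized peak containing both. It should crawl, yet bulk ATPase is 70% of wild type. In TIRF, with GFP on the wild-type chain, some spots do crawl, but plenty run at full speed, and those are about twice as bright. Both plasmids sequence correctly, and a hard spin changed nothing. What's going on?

The fast, doubly bright spots are almost certainly wild-type homodimers carrying two GFPs, which would also raise your bulk ATPase. Two affinity steps don't guarantee their removal, and gel filtration can't distinguish them from heterodimers. There are two likely sources:

- The chains may be exchanging after purification. Complete scrambling gives a 1:2:1 mixture, so a third of visible spots would be fast, with the dead homodimers invisible. Work cold and quickly, and freeze single-use aliquots straight after elution.
- Homodimers may be carrying through the FLAG step. Load less, wash longer with about 300 mM salt and ATP, or repeat that column.

To distinguish them, remove the FLAG peptide, rebind to anti-FLAG, and image the eluate immediately, then after a few hours at room temperature and overnight on ice. A growing fast fraction means exchange, while a constant one suggests carryover. Running wild-type protein alone over the resin checks for sticking.

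If exchange is too quick to outrun, use a longer stalk or fuse on a heterodimer-specific coiled coil downstream of the neck, checking that a matching wild-type construct still runs normally. Recount the fast spots afterwards, since homodimers can persist.

For the next construct, put a second colour on the dead chain and analyse only two-colour spots. Meanwhile, report the 70% as the mixture's activity. If it's carryover alone, measure the molar ratio R of wild-type to dead chains, giving a heterodimer fraction f = 2/(R + 1). With wild type assayed alongside, estimate the heterodimer's relative activity as [0.70 − (1 − f)]/f.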